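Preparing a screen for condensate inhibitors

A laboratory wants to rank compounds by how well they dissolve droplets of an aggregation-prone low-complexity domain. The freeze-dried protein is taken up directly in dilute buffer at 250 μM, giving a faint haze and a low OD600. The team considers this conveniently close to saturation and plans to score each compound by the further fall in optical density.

First dilute the protein in twofold steps at matched pH, and image the samples at equal ages. Faint haze does not establish that a sample is near saturation. Concentrated sticky domains can stall as tiny, nonfusing droplets that scatter weakly, so dilution may enlarge the droplets and increase cloudiness. In a stalled sample, a compound that weakens interactions could therefore raise the reading and be discarded. Run the screen where touching droplets merge, which may be a narrow range at modest concentration, and confirm hits under the microscope.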